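A conditional knockout mouse is meant to reveal a gene's job by keeping it working until an enzyme cuts it out. In one Atf4 line, the DNA inserted to mark the cut already disables the gene. Control mice lack the protein too, so deletion seems to do nothing. Groups can match because both have been treated.

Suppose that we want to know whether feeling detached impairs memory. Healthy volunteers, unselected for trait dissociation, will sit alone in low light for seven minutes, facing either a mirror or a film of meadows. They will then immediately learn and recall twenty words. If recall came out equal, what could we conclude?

The inference rests on a comparison group assumed to be unchanged, and when such a group shifts toward the treated one, real effects shrink or vanish. The film is our inserted DNA. Equal recall could mean that detachment is harmless to memory, or that it impaired both groups.

Solitary, passive viewing of nature films in dim light itself produces depersonalization and derealization, feelings that self or surroundings are unreal, in average and high dissociators. Give controls a factual article to read, matching room, light and duration. This appears to be a better baseline, although it still raises absorption. Measure both states before and after, and interpret equal recall only if the groups really differ in detachment.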